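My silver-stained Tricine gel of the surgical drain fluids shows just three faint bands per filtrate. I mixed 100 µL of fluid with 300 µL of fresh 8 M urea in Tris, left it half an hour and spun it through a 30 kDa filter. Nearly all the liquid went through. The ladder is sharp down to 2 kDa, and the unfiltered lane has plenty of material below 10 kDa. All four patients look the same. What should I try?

I'd re-extract with 0.05% RapiGest or 0.1% TFA (final concentrations), added with the urea before the half-hour incubation. Urea alone recovers wound fluid peptides poorly, probably because they stay bound to retained proteins or the membrane. That means fewer LC-MS identifications as well as fewer bands. Split one fluid three ways, with urea alone and with each additive. If an additive gives a richer pattern, extraction was limiting, and you can choose between them by unique peptide count.

Loading may add to the contrast between lanes. Your filtrate is diluted fourfold, so equal volumes aren't comparable unless the unfiltered fluid was diluted too. Short peptides also stain poorly and wash out of gels, even when the ladder is sharp. Acidify a whole filtrate to pH 2 to 3 with TFA, bind it to C18, wash with 0.1% TFA, elute in 60% acetonitrile and dry. That concentrates it for either the gel or the instrument. Fixing the gel in 5% glutaraldehyde helps retain small peptides, although you can't then use those bands for MS.

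The next possibility is that the filter is holding back the material you see below 10 kDa by size. The cutoff is rated for folded proteins, and unfolded chains behave as though much larger, especially on a membrane coated with plasma protein. Liquid passing through doesn't mean that they did. Wash the retentate twice with 200 µL of extraction buffer and pool the filtrates. Stay at 100 µL of fluid, as smaller inputs tend to give fewer identifications.

Finally, if your sample buffer is reducing, some small bands may be fragments that were still disulphide-linked to larger proteins during filtration. Adding 10 mM DTT to the urea, followed by 25 mM iodoacetamide, would free them. Do this before adding any TFA.

If the additives don't help, one gel should separate the other causes. Run starting fluid, retentate and filtrate at equal fractions of the original sample, with and without reductant, plus a lane of concentrated filtrate. If the small bands stay in the retentate despite washing and reduction, and you need that size range, skip the filter. Precipitate with two volumes of acetonitrile containing 1% formic acid, then dry and desalt the supernatant.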